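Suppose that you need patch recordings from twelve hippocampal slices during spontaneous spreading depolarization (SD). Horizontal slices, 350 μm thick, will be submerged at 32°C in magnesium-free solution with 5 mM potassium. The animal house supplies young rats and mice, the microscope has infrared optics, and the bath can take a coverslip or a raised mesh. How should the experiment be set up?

The event must arise by itself, yet only the provoking solution has been chosen. A recipe carries no fixed event rate, because whether tissue crosses a threshold also depends on its origin and how it is maintained.

Here those open choices are the animal and the slice support. Picking them for convenience could mean weeks of patching with hardly any SD. Mouse slices may retain more circuitry, and flow underneath probably improves oxygenation, though neither explanation is proven.

In this solution, species and chamber largely decide whether SD occurs. Submerged rat slices give seizure-like events about three times in four, but little or no SD, even when young and superfused on both sides. Mouse slices give SD about 80% of the time with two-sided flow, and 20% with flow above only. Use mice, run 5–7 mL/min above and below the mesh, and record in CA3 for a full hour. Allow about fifteen slices, plus extras for lost seals.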